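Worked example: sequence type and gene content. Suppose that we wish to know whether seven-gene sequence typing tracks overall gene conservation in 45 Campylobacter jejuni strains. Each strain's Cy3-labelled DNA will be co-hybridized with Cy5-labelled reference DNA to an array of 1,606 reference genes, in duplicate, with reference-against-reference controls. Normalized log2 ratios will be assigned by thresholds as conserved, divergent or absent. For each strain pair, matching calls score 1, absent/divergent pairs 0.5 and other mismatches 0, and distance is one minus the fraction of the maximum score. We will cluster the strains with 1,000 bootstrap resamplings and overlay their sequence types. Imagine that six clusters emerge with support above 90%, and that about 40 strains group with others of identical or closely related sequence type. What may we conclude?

Following each strain's DNA to the tree, you first lose information at hybridization. Genes with no counterpart on the array wash away, small sequence changes barely affect binding, and highly diverged genes can look absent. Your distance therefore describes conservation of the reference genes. That limits its scope, but 1,606 genes cover most of a typical C. jejuni genome and far exceed the seven used for typing.

Next, fluorescence becomes a ratio and then one of three calls. Here, your cutoffs and scores could conceivably create groups, since nearly equal ratios can fall on opposite sides of a threshold, and bootstrapping the calls would not test that choice. However, duplicates and reference-against-reference controls constrain the noise, clearly conserved or missing genes will survive reasonable cutoff changes, and the half score softens the most ambiguous distinction. Borderline calls might move a few strains or split a cluster. To explain your result, they would have to sort about 40 strains by sequence types that played no part in the scoring, which is very unlikely. Clustering the continuous ratios would be an easy confirmation.

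Finally, the calls are summed as though each gene were separate evidence. Neighbouring genes can be gained or lost together, so a capsule locus or another variable block may count many times and inflate bootstrap support. This makes the exact number of clusters less certain than 90% suggests, but blocks exchanged freely between lineages would tend to weaken agreement with sequence type.

You may conclude that seven-gene typing tracks overall conservation of the arrayed genes well in this collection, consistent with real genomic lineages. The five or so exceptions may reflect recombination or a lack of close relatives in the sample. Strains sharing a sequence type can still differ at variable loci and in genes the reference lacks.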